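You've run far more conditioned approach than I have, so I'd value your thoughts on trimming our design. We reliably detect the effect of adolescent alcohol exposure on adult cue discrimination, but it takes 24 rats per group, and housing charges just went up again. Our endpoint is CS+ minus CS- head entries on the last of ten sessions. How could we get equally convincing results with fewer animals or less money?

I'd start by changing the endpoint, because a single session's difference score carries a lot of day-to-day noise, and entries miss rats that discriminate by staying longer or arriving sooner. Try averaging the last three or four sessions in your existing data, provided the group difference is stable by then. Also compare a discrimination ratio, which reduces the influence of overall responsiveness, and a composite of entries, time in the port and reversed latency. Z-score each within rat across all trials, take each rat's first principal component, signed toward approach, and compute CS+ minus CS-. Report the raw measures alongside it. Your effect could sharpen, or shrink if alcohol mainly changes response style.

Resample those data at 12, 16 and 20 per group to estimate power, confirm the best measure in a separate cohort, and fix it in advance. Raising the standardized effect from 0.83 to 1.0 would take you from 24 to about 17 per group at 80% power.

If the variation is mostly stable differences between rats, averaging won't buy much, and these become more useful:

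- Split littermates across treatments and include litter in the model, which helps when litters differ appreciably.
- Run two or three balanced cohorts with prespecified group sequential stopping boundaries. This saves animals on average, with a slightly higher maximum.
- Share controls when testing several doses or exposure windows concurrently.
- Cut cage days by training seven days a week, or stopping earlier if the effect is already clear by session seven.

I'd keep the interval between alcohol and testing intact, since shortening it weakens your claim of a lasting effect.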